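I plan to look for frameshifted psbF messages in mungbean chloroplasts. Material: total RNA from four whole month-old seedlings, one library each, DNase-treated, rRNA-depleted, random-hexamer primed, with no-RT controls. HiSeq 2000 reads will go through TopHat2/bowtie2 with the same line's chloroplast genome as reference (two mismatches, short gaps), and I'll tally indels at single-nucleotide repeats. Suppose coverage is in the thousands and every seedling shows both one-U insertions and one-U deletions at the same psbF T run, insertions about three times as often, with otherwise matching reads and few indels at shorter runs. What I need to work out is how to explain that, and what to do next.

In a long T run, the nascent RNA can slip along its template and re-pair, gaining or losing a U. Shorter runs allow this much less readily.

Could the reads instead come from mutated nuclear or mitochondrial copies of psbF? That would require separate expressed copies carrying an insertion and a deletion at the same run, with no other distinguishing changes. Such copies are usually silent or weakly expressed, while chloroplast psbF RNA is abundant, so I can set this aside.

The pattern points to polymerase slippage, most plausibly during chloroplast transcription. The excess of insertions argues against ordinary PCR stutter, which favours deletions, although reverse transcriptase can also contribute. Either change would shift the reading frame downstream of the run.

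Next I'll calculate insertion and deletion frequencies per seedling and sequence the same region from DNA and from a synthetic RNA of known sequence. The excess over those backgrounds will confirm and quantify slippage in the plant. I'll then translate both shifted frames and test whether the messages associate with polysomes.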